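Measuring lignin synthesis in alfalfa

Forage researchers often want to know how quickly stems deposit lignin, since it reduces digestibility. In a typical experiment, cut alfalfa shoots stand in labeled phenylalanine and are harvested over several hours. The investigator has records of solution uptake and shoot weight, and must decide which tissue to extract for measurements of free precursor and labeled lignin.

Map the label in consecutive, rinsed 2 cm segments first, and plan to measure flux in the lowest one. Lignifying tissue at the cut meets the feed first and appears to remove much of its phenylalanine. In Arabidopsis, free label higher up is roughly 20–30 times lower, although native pools are uniform. That expectation rests on narrow evidence, so the alfalfa pilot must set the actual ratio.

Where such a gradient exists, grinding whole stems dilutes the signal and mixes different labeling states. Subtracting estimated consumption from uptake also greatly overstates the upper free pool, partly because feeding seems to accelerate consumption. Start upper-stem standards near one-twentieth of the measured basal concentration.

If the pilot confirms the pattern, pool about ten basal segments per replicate at each harvest. Multiply the slope of labeled lignin monomers against time by your own ratio of total lignin to released monomers. Follow both precursor pool sizes and enrichment, calculated as labeled/(labeled + unlabeled), and compare feed concentrations before describing the rate as native.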